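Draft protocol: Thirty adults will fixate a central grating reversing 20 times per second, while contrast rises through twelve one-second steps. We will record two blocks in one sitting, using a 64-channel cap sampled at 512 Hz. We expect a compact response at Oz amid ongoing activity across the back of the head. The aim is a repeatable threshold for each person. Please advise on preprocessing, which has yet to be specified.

Comments: Your signal occupies a much smaller area than its background. Whenever that is so, nearby sensors carry most of the same noise but only part of the signal, and subtracting them can improve the ratio between the two. Distant sensors cancel little of that noise and bring disturbances of their own.

A whole-head average would thus leave posterior activity at Oz and could import jaw and movement artifacts. Faint steps would miss significance, making thresholds too high, unstable or unobtainable. A small occipital reference that includes Oz acts as an approximate Laplacian, and can give higher z-scores and more reliable contrast thresholds even though amplitudes fall. I suggest this procedure:

1. Repair bad channels, and confirm the compact peak on an average-referenced map.
2. Subtract the mean of Oz, O1, O2, POz and Iz from every channel.
3. Average trials in the time domain, and express each step's 20 Hz amplitude as a z-score against 13–18 and 22–27 Hz.
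4. Estimate thresholds from the single electrode with the highest mean z over the more visible half of the sweep.
5. Repeat with the whole-head average, comparing z-scores, failed estimates and agreement between blocks to measure your gain.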